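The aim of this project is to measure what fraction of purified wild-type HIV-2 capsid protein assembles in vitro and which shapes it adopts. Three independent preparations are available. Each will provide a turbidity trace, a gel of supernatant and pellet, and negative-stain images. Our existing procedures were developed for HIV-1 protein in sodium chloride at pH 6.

Reusing those procedures could wrongly label our preparations inactive, because HIV-2 assembly usually fails in NaCl, even at 3 M with IP6. Our primary analysis will therefore use 1 M potassium glutamate, an anion change that should trigger assembly within minutes. Reactions containing 200 µM protein and 1 mM IP6 will be scored after an hour at 37 °C. We will use pH 7.0 for cones and tubes, since acid favors spheres. Given inconsistent findings elsewhere, matched chloride controls and microscopy will test these expectations.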